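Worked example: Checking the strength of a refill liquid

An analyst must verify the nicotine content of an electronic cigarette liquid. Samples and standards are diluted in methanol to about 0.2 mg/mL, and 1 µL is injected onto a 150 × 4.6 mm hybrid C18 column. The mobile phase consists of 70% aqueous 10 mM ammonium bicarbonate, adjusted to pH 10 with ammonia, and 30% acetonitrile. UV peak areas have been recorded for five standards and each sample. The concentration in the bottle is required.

Ordinary external calibration is appropriate. A microlitre of methanol can cause shifting, distorted peaks when protonated nicotine depends for retention on a dilute chaotropic anion, such as 5 mM hexafluorophosphate in acid. At pH 10, however, nicotine is almost entirely neutral and is retained directly by the C18. The customary volume guidelines therefore apply, and this injection is comfortably small.

After routine suitability checks, fit a straight line to standard area against concentration. Subtract the intercept from each sample area, divide by the slope and multiply by the dilution factor.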